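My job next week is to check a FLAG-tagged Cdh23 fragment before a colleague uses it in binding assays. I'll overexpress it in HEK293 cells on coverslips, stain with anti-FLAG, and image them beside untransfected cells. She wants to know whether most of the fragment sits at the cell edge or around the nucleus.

A stain shows only pools above its detection limit, so the faintest pool of interest sets the method. In whole zebrafish larvae, conjugated secondaries miss Cdh23 in hair-cell bodies even in wild type, concealing its reduction in myo7aa mutants. Seeing that takes biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide.

My colleague, though, wants the bulk of an overexpressed, tagged fragment in culture, which conjugated secondaries detect. Nothing here depends on a faint pool. I'll use anti-FLAG and our ordinary fluorescent secondary, check background against untransfected cells, and report where most signal lies.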